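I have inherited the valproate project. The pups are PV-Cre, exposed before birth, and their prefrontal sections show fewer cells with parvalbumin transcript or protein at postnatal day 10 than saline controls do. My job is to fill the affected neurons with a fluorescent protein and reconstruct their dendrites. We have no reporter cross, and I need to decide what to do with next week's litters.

I should stain for Cre itself in exposed and saline pups at the injection age. Parvalbumin staining alone cannot tell me what a virus will reach, since Cre may persist after the marker disappears. I am looking for extra Cre-positive cells lacking parvalbumin transcript and protein, with total Cre counts unchanged. If they are there, I will promptly inject a Cre-dependent herpes simplex vector, collect three days later, and include parvalbumin-negative cells in my reconstructions. Nobody knows how long Cre remains, so if it has gone, I will try an earlier age.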